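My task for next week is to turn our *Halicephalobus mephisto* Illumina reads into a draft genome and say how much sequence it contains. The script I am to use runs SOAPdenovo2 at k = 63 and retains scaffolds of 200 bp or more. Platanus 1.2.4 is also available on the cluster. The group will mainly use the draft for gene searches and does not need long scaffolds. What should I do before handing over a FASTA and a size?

It is tempting to say that fragmentation won't matter for gene searches, but in this worm it changes what is in the file. A shattered assembly comes out roughly 50% too long while missing some 5–10% of the reference sequence. Most of the extra lies in pieces of 200–1,000 bp. Cutting at 1 kb would leave me with too little sequence and fewer real genes, so I can't tidy my way out.

SOAPdenovo2 shatters on this genome at k = 63, and also at 23 and 47. I should plan on changing assembler.

1. I will run GenomeScope on a k-mer histogram of the raw reads. I expect heterozygosity near 1%, and this gives me a yardstick independent of any assembly.
2. I will run Platanus with starting k = 21, u = 1 and steps of 3, 10 and 15. I will avoid step 1, which also shatters.
3. For every candidate, I will total the sequences of at least 200 bp and those of at least 1 kb. The fraction lost is one minus the second total divided by the first. If an assembly starts at 1.5 times the true size and ends below it, more than a third has gone, so this should be easy to see.
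4. I will map the reads to each 200 bp set with BWA-MEM and call SNPs with BCFtools, using the same filters throughout.
5. I will divide heterozygous SNPs by assembly length and compare the result with GenomeScope's figure. Heavy shrinkage together with a much lower rate means I reject that assembly.

I will report N50 and BUSCO completeness too, though neither reveals expansion. Missing SNPs might reflect alleles landing on separate contigs, but that remains a conjecture, and I won't purge contigs on the strength of it.

I will hand over a contiguous assembly that passes both comparisons and quote its length with the cutoff. If none passes, I will change the setting or assembler and run again.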